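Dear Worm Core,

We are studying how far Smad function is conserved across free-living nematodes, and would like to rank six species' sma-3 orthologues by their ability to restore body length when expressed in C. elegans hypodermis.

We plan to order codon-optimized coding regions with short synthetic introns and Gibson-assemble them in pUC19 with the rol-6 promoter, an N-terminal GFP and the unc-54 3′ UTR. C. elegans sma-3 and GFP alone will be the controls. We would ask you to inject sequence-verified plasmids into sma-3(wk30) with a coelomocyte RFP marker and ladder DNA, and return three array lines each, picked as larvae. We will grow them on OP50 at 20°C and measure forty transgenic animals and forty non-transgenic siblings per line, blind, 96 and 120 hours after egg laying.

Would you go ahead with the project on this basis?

For body length to rank these proteins, we need each to have a comparable chance to act while the worm grows. The hypodermis is the right tissue, since that is where SMA-3 controls size. Codon optimization and shared regulatory sequences reduce expression differences between species. An N-terminal GFP leaves the C-terminal phosphorylation site free, and the C. elegans control tests whether the fusion works. The coelomocyte marker should not alter body shape, while non-transgenic siblings and GFP alone give us sound baselines.

Arrays vary in copy number and are mosaic, which could blur close rankings. However, three independent lines will show us that variation, and we can treat orthologues with overlapping lines as tied. That does not require a different transgenic method.

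Now let's put the promoter and measurements on one timeline. The rol-6 gene encodes a cuticle collagen, and its promoter fires in pulses around the larval molts, then falls largely silent in adults. At 20°C, the final molt comes roughly 55 to 65 hours after laying. We would therefore measure about one and a half to two and a half days later, after substantial adult growth that also depends on this pathway. Larval expression may well give visible rescue, but continued signaling would rely on leftover protein. A fully active but short-lived orthologue could then rank below a weaker, more stable one. Successful rescue by the C. elegans control would not exclude that, and both measurements fall after production has declined.

We would go ahead after one change, replacing the rol-6 promoter in every construct with a hypodermal promoter active in both larvae and adults, such as that of vha-7. This costs little before assembly and preserves your measurement schedule. I am confident about the timing mismatch and less sure how far it would reorder the six species, but it creates an avoidable risk of reading differences in protein persistence as differences in conserved Smad signaling.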